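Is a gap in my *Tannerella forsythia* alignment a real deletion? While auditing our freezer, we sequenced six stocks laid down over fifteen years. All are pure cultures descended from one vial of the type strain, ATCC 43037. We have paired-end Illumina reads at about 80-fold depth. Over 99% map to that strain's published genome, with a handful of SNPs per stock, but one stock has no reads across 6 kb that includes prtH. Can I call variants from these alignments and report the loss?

Reads from a species that is missing from your reference set tend to map to its nearest relative, so coverage alone cannot identify an organism. This matters in mixed communities such as ancient calculus. There, *Candidatus* Tannerella abscondita, which lacks prtH and forsylisin, can be mistaken for a *T. forsythia* lineage that had yet to gain them. Such samples need de novo assembly and clustering by average nucleotide identity before anyone picks a reference.

Your stocks, however, are pure descendants of the very strain you mapped against. There is no unidentified relative contributing reads, and the tiny SNP counts agree with that history. Go ahead with ordinary resequencing analysis.

1. Trim adapters and poor-quality ends, align to the type strain genome with BWA-MEM or Bowtie 2, and mark duplicates.
2. Call variants in haploid mode, filtering on depth, base quality and mapping quality. Mask repeats where reads cannot be placed uniquely.
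3. Set aside variants shared by all six stocks. They probably were in the founding vial or are errors in the reference.
4. Compare depth over the 6 kb region across the stocks. Normal coverage in the other five, if they were prepared alike, argues against a mapping or base composition artifact.
5. Look for split reads joining the two flanks, and for read pairs that map about 6 kb farther apart than expected. If the gap ends in repeats, those signals may be ambiguous.
6. Run PCR across the predicted junction, with an intact stock as the control, and Sanger sequence the product.

If the junction is confirmed, report a deletion in that stock relative to the type strain, giving its coordinates and the genes affected. Mark the stock in your freezer records so that nobody uses it as the unchanged strain.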